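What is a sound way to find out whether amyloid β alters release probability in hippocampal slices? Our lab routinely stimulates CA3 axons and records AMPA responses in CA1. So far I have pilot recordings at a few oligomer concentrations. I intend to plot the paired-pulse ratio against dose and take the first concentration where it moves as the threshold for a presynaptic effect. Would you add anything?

Make FM1-43 unloading or pHluorin imaging your primary measurement at each dose. Both track release independently of postsynaptic receptors, so trust them more if the ratio disagrees. Release may climb at low concentrations and drop at higher ones, and a flat ratio could make you miss the real threshold.

One proposed reason is that oligomers leave AMPA receptors desensitized before stimulation. That could reduce the extra desensitization between pulses, lifting the ratio just as increased release lowers it. The proposal lacks replication, and reports conflict on whether desensitization depresses the normal ratio at all. See what blocking it does in your controls.

To do that, use 100 µM cyclothiazide in both vehicle and oligomer groups, with equal solvent and exposure. Once responses settle, after at least 10 minutes, measure pairs at intervals including 25 and 50 ms, before and 30 minutes into treatment. Compare changes in mean second slope divided by mean first slope. Run time-matched slices without cyclothiazide too, and treat this experiment as supporting evidence, because the drug can affect release and inhibition.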